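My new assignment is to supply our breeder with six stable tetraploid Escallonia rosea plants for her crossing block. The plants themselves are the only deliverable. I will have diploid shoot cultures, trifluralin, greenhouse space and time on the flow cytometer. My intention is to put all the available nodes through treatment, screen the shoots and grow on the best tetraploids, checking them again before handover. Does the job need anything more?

One thing gives me brief pause. E. rosea can throw the odd tetraploid or mixoploid after being shaken in liquid with solvent and no antimitotic. That matters when someone wants to say how much doubling a drug caused, and then a matched drug-free group is needed. My breeder wants six plants. A stable tetraploid will serve her equally well however it arose, so I can treat every node as intended.

1. I will keep the diploid mother cultures going, both as a cytometry reference and as a source of further nodes.

2. I will pilot ten weeks on solid medium with 5 µM trifluralin and 0.04% acetone. In Escallonia, roughly half the shoots can be expected to be tetraploid on average. Our line may differ, so I will start far more nodes than six plants would seem to require.

3. I will move the survivors to ordinary medium, label each line and test new growth by flow cytometry against the diploid reference.

4. I will sort the shoots into diploids, mixoploids and tetraploids. Continuous trifluralin can leave many mixoploids, and those will not count toward my six.

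5. I will multiply and root more tetraploid lines than I need, to cover losses during weaning.

6. I will retest after subculture and again in the greenhouse, sampling young leaves from several branches. This deserves the most care, since one early leaf can miss diploid tissue elsewhere in a plant. Any line that shows a diploid cell population will be dropped.

7. If too few lines remain, I will use the pilot's yield to size a second batch.

The labels will carry the line number, treatment history and dates of the ploidy checks. I will go ahead with treating all the nodes and hand over the six healthiest plants that stay tetraploid.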